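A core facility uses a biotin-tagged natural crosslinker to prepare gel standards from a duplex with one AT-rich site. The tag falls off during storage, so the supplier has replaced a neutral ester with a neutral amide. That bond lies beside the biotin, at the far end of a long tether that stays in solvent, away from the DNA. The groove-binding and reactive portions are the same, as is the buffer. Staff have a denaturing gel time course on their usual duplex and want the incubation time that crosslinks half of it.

A crosslink forms when the reagent first binds a site and then reacts. At low occupancy, the rate constant at that site is approximately k = K × r × c, where K is the association constant, r is the reaction rate constant once bound, and c is the free reagent concentration. The preference between two sites is therefore the ratio of their K × r values.

Suppose a recognition group raises K at the native site and lowers it at another. Deleting that group shrinks the numerator and enlarges the denominator, so the ratio can fall below one. This is a plausible route by which an analog with intact reactive groups nearly ignores its natural target, although the evidence is limited. Such a deletion calls for testing both compounds on accepted and rejected sites.

Here, the altered bond never contacts DNA, the charge is unchanged, and the recognition group remains. No attraction is lost and no exclusion is lifted. The usual duplex is the right substrate, and the ordinary calculation can go ahead.

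1. Subtract background from each lane's bands. Linked strands migrate together and give intensity X, while separated strands give intensity U.
2. Calculate f = X / (X + U). Loading differences cancel because they scale both bands equally.
3. With reagent in steady excess and one rate-limiting step, uncrosslinked duplex disappears in proportion to what remains. Thus df/dt = k(1 − f), which integrates to f = 1 − exp(−kt).
4. Plot −ln(1 − f) against time, omitting saturated lanes. Check that the points follow a straight line, and take its slope as k. If they curve, interpolate the halfway time directly from the time course.
5. Set f to one half, which gives t = ln(2) / k.

Incubate the batch for that time at the same concentration and temperature, and run an aliquot to confirm two bands of similar intensity.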